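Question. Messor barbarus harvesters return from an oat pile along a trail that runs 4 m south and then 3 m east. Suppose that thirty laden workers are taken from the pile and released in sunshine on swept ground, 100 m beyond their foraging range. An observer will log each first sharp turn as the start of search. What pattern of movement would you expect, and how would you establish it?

Model answer. Attraction to known landmarks is unlikely so far outside the foraging range. The important feature is that correct travel along this route includes a turn. Whenever that is so, turning may mean that an animal has advanced to its next remembered direction.

These workers may therefore go south and then east, in which case the observer would log search too early and miss their knowledge of the inner leg.

Another harvester, Veromessor pergandei, can switch legs in this way without pheromone or familiar views, probably through path integration, and after just 40–80% of the distance to the bend. For Messor, the switch is only a suspicion, and that range may not transfer.

To settle it, record well past the second turn and measure each segment's heading from its own start. Test successive segments across ants with Rayleigh's Z = nr², where n is the number of ants and r the mean resultant length. A directed second segment matching east would support retracing even if the first fell well short of 4 m. Uniform headings would be consistent with search.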